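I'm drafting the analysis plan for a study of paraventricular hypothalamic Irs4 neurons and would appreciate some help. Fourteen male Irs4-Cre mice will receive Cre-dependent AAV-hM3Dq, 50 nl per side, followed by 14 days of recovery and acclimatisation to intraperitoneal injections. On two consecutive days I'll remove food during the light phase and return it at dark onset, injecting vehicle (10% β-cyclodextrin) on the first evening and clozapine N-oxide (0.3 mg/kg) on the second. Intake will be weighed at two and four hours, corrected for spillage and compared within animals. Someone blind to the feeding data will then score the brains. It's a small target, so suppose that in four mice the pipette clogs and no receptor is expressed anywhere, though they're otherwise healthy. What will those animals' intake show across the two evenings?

With no receptor expressed, I'm left with the drug itself, the order of the evenings and the vehicle as possible sources of a difference.

Clozapine N-oxide can convert to clozapine, which acts on native receptors affecting appetite and arousal. A 25 g mouse receives 7.5 µg, and conversion of a few percent would give roughly 0.01 mg/kg of clozapine. Clear sedation generally needs something nearer 1 mg/kg. Even allowing for several times more conversion, I wouldn't expect a measurable change in feeding.

Could hunger carry over, given that the drug always comes second? A mouse eats roughly 4 g daily, perhaps 1 g of it in the light phase. After the first deprivation it has a whole night to recover that gram, so it should start both evenings similarly hungry. It could begin learning the schedule, but after one exposure I'd expect any increase to be within the ordinary nightly variation of a few tenths of a gram. Acclimatisation should also have removed most of the first-injection stress.

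I'd check the vehicle's label, because unmodified β-cyclodextrin dissolves to only about 2% in water and can injure the kidneys when injected. A clear 10% solution implies a derivative such as hydroxypropyl-β-cyclodextrin, which is well tolerated and largely cleared within hours, well before the second evening.

I therefore expect these four mice to eat about the same on both evenings, roughly 0.5 to 1 g by two hours and 1 to 2 g by four, with individual differences in either direction. I'd specify now that mice without expression are excluded from the activation analysis on the blind histology and reported separately. They provide a useful check on large drug or order effects, although four animals cannot exclude small ones.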